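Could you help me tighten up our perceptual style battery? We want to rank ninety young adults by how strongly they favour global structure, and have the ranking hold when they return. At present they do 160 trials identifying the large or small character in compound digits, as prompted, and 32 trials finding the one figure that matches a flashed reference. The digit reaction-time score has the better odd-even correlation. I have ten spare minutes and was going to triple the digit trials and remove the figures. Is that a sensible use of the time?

Spend those minutes on the figures. Extra digit trials would improve precision within a visit, but prompted-level bias itself shifts between visits. Expect its retest to stay around 0.3-0.4. Unprompted matching appears to tap something steadier and may reach 0.6-0.7. Its odd-even correlation, resting on eight or fewer responses per median, is too imprecise to rule that out even after length correction.

First, retain your 32 single-match trials and intersperse about 32 offering a free choice between a global and a local match. Score the former as median correct local time minus median correct global time, and the latter as the average of +1 for global and −1 for local.

Next, give this version and the existing digits twice, a week apart. Support for the matching speed score is still slim, so verify it yourself.

Finally, bootstrap people for retest r and each visit's split-half h. Compute R = 2h/(1+h), then stability = r/√(R₁R₂). Should matching repeat at least as well as its weak split-half, use any remaining time for more matching trials.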